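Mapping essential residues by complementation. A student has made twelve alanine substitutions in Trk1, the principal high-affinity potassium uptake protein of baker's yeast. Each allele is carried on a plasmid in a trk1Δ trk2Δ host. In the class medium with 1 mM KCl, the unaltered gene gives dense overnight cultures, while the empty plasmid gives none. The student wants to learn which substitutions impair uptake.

Compare every allele with the unaltered gene and the empty plasmid at 1 mM KCl. This conventional selection is appropriate because the two controls already behave differently there.

A higher concentration becomes necessary when the introduced protein is poorly suited to uptake. The cardiac channel hERG, for example, is probably closed most of the time at the yeast membrane potential. Even its functional form fails at 1 mM, and selection must move to just below the host's growth threshold, roughly 5–10 mM. Laboratories differ in their success with that channel, so its users must check the window themselves. Trk1, however, is the very transporter that lets normal yeast live on scarce potassium, and the overnight cultures confirm that it is working.

The student should therefore proceed as usual. Cells are pregrown with 100 mM KCl, washed thoroughly and inoculated at OD 0.05. Growth rate is the slope of ln(blank-corrected OD) against time. An allele that grows slowly at 1 mM but normally at 100 mM is impaired, whereas poor growth in both suggests toxicity or an unhealthy culture.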